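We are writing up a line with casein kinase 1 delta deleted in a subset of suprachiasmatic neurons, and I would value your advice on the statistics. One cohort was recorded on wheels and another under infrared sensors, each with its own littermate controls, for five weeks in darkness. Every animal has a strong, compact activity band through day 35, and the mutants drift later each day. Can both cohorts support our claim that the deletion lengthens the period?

Period changes in robustly rhythmic mice generally agree between wheels and motion sensors. The assays can part company when a clock is weak and the question is whether its rhythm survives. Removing Bmal1 from vasopressin neurons, for example, tends to leave a feeble home-cage rhythm, whereas wheel rhythms mostly vanish within about 10–20 days of darkness. That kind of line needs separate early and late scoring.

Your animals all have strong activity bands through day 35, so go ahead with the conventional analysis.

1. Choose the same span of darkness for all mice and obtain one period each from a chi-square periodogram.
2. Within each cohort, subtract the control mean from the mutant mean and calculate a 95% confidence interval.
3. Present both differences side by side, labeled by recording method, with representative actograms.

Agreement between assays has not been uniform across labs, so check that your two estimates are similar. If both show lengthening, cite both in support of your claim. You have no reason to repeat either recording.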